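A rule that describes the classic positive can exclude real ones that look different. Water microbiologists using one selective agar are told to count blue-green colonies as Pseudomonas aeruginosa, yet most true colonies from wastewater have a brown tinge. The solution is to admit brown colonies as candidates too, then confirm by restreaking.

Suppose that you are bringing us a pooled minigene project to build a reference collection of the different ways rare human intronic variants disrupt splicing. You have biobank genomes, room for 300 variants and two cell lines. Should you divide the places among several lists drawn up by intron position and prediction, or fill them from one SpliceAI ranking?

A single ranking makes one characteristic the price of admission, as the colour rule does. Your brown colonies would be branchpoint variants, whose SpliceAI scores can be modest or zero despite real effects. The collection would underrepresent them, and extending the ranking to lower scores would not bring them all back.

We therefore recommend several lists. Keep SpliceAI for pseudoexons and other general defects. Build a second list from overlap with mapped branchpoints, requiring a BPHunter score of 3 or more and leading with whole-motif deletions and changes at the branchpoint or its −2 position. Build a third from newly created acceptor dinucleotides between the branchpoint and natural acceptor. Expect many negatives, and allot each list its places before merging, so that SpliceAI has no say over the last two.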